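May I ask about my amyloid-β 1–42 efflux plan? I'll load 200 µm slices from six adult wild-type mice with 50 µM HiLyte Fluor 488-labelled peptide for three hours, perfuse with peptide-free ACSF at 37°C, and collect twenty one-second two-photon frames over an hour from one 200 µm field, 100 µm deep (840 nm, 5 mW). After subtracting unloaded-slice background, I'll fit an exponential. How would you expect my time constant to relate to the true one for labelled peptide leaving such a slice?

I'll start with loading. At 50 µM for three hours, some Aβ1–42 will aggregate, bind membranes or enter cells. That material may barely leave within an hour, but this is real retention of labelled peptide in such a slice. It would mainly distort the fit if I forced the decay to zero.

Next, the mobile peptide diffuses to the surfaces and washes away. The field is at the midplane, so I might see a brief lag, but afterwards the centre should decay with the same slow time constant as the slice overall.

Could the dye instead fade where it sits? Total exposure is only twenty seconds at 5 mW, spread over a 200 µm field, so each spot receives roughly a tenth of a millisecond altogether. Bleaching would need to approach a percent or more per frame to compete appreciably, which is unlikely for this dye at such gentle settings.

I would therefore expect your time constant to approximate the true one, without meaningful shortening from bleaching. I'd fit with a free plateau and report it as washout of the exchangeable labelled pool, including any slowing by binding and aggregation. Frames three minutes apart won't resolve a faster initial loss of free monomer.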